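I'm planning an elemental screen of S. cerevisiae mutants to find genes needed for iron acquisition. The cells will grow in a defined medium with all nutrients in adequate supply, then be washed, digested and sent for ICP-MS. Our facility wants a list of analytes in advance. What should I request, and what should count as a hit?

Include molybdenum alongside Fe, Cu, K and Mn. Uptake mutants can gain Mo with no significant shift in iron, copper, cobalt, manganese or zinc, so selecting on iron alone can miss them. Accept high Mo, low Fe or low Cu, starting at 3.5 robust standard deviations from the reference median, since some labs do see those decreases.

Treat high Mo first as possible iron shortage, perhaps from poor copper supply, and next as mitochondrial trouble, particularly with low K and Mn. Only one synthetic-medium screen supports the Mo-only profile, so pilot FET3, FTR1 and CTR1 deletions.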